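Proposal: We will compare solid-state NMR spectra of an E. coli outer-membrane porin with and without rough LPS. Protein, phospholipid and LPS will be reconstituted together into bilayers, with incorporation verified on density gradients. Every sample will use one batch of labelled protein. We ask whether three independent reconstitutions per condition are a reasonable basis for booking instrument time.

Review: Variation between protein preparations is no concern, since a single batch serves throughout.

I did pause over the poorly soluble ligand. When a compound must cross water to meet its partner, little may arrive, and every replicate can repeat the same false negative. That is why solution mapping on soluble proteins should start with smooth LPS, whose O-antigen aids dispersal, titrated from about 0.1 to 0.8 mg/mL while watching intensities. With soluble transport domains, rough LPS can show nothing even in detergent.

Your LPS, however, is built into the same membrane as the porin, and the gradients will confirm that it is there. Access doesn't depend on its dispersal in buffer. Keep the rough LPS, and book time for three reconstitutions per condition.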